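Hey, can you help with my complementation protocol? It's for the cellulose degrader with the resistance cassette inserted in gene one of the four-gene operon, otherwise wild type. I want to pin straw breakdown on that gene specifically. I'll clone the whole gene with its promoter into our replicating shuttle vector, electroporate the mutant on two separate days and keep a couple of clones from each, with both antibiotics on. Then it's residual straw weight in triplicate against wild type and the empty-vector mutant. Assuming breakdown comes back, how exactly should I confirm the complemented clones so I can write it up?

Normally, restored breakdown plus a plasmid PCR would be taken as proof that gene one is responsible. But a cassette in the first gene may well silence the other three. If those matter, supplying gene one in trans should fail, so I need to ask whether breakdown could return by another route.

It could. The plasmid carries the promoter and the whole gene, giving homology on both sides of the cassette. A single crossover downstream of the insertion would put a promoter and an intact gene one directly ahead of genes two to four, rebuilding the operon. The cassette and vector marker would both remain, so both antibiotics would still be tolerated. Growth on straw could then enrich even rare recombinants. Separate electroporations would not exclude this, because it can recur, and the empty vector lacks the homology to reveal it.

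Spontaneous suppressors worry me less, since they should also appear in the empty-vector control. True complementation remains quite plausible if the cassette permits downstream transcription. I cannot say which is likelier in this organism, but recombination is a real risk, and PCR for the gene or cassette alone would look the same either way.

I would therefore confirm the chromosome's structure in all four clones, using both the inoculum and cells recovered from the finished straw cultures. Pair a primer in the gene one sequence upstream of the cassette with one in gene two, beyond the cloned fragment. The unchanged mutant gives only the long, cassette-containing product, whereas a rebuilt operon gives the wild-type size. Include wild type diluted into mutant DNA to establish sensitivity. Because PCR template switching can mimic that short product, also run a Southern blot on the endpoint DNA, looking for the unchanged mutant fragment and free plasmid.

If the locus stays mutant while breakdown returns, write it up as complementation by gene one. If rebuilt operons have accumulated, the result implicates only the operon.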